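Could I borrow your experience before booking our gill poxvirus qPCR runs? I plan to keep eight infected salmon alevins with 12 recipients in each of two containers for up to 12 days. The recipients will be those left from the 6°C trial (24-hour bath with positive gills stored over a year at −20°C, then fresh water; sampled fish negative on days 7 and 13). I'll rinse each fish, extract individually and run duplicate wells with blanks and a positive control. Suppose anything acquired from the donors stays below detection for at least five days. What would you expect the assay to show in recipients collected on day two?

The qPCR reports viral DNA in each extract once there is enough to detect, wherever it came from. On your assumption, anything from the donors is still below that limit on day two, so a true positive would need another source.

Could the earlier bath have left a quiet infection? Replication would be slow at 6°C, and you tested only some of the fish. But the virus would have had to survive over a year at −20°C, which is poor storage for infectivity, establish itself, escape both samplings, and then be detectable in the particular fish you collect. These fish all shared one bath, and their companions were still negative nearly two weeks later. That exposure most likely never took, and I'd be comfortable reusing them.

So I expect the day-two recipients to be negative in both wells, with clean blanks and a positive control that amplifies normally. That would be too early to count against transmission, so book most of your runs for samples taken after day five.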